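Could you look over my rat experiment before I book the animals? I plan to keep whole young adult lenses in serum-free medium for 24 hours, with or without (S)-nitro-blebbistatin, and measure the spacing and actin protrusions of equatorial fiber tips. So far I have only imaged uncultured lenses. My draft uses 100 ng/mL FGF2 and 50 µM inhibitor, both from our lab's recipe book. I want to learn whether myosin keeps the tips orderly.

Borrowing the explant differentiation dose is common, but it risks reshaping your controls. Intact mouse lenses stay near normal with about 1 ng/mL FGF2, while as little as 5–25 ng/mL compresses tips and further reduces protrusions, potentially masking drug effects.

Those values are tentative and unestablished in rats. Culture vehicle lenses at 0, 0.5, 1 and 5 ng/mL, align them with your uncultured images at the fulcrum, and adopt whichever dose best preserves both hexagons and posterior lamellipodia. Titrate the inhibitor from 40 µM downward, because 50 µM makes mouse fibers look abnormal.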